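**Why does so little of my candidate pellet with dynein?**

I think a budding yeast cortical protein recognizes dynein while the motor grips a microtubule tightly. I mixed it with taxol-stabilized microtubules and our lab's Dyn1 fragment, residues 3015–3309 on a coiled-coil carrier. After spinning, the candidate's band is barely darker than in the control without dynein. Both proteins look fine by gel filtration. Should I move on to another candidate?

**Best answer**

Change the dynein construct first. On the usual seryl-tRNA synthetase (SRS) carrier, 3015–3309 behaves as the weak-binding 89:82 register, even if labeled 85:82. Register means the alignment of the stalk helices, and four residues can switch it. Adding more protein may not help, because the weak form can recruit less partner even at equal microtubule occupancy.

Graft Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers. Express at 16 °C and purify at pH 8.0. If your candidate might touch the stalk, use 3019–3309 with a K3077C/A3250C disulfide instead, and keep it away from reducing agents.

Check affinity with polymerized tubulin T in excess, fitting fraction bound = Bmax × T/(Kd + T). The graft should give about 1 µM, with your old fusion roughly ninefold weaker, although that ratio is imprecise.

Then titrate both against fixed candidate and plot recruitment against microtubule-bound fusion. Include candidate-only and kinesin–SRS controls with microtubules. This readout comes from microscopy, so validate it for pelleting.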